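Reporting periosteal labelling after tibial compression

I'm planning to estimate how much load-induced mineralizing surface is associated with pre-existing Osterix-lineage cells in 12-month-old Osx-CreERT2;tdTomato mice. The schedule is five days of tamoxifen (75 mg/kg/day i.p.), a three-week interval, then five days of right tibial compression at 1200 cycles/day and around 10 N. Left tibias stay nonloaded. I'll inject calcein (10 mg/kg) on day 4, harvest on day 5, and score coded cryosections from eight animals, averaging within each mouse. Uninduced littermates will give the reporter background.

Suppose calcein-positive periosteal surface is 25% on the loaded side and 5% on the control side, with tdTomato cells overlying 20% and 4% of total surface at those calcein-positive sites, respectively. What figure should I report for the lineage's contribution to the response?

Tamoxifen is itself active in bone, and estrogen receptor signalling influences the response to loading, so the induction schedule is worth a moment's thought. Your three-week interval spans many half-lives of the drug and its active metabolites in mice, leaving little by the time loading starts. Some effect on bone mass may persist, but both tibias share that exposure, and you are measuring a proportion within the response. To distort it, tamoxifen would have to change substantially which cells respond weeks later. There is little reason to expect that here, and a rise from 5% to 25% would show that the periosteum remains responsive.

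**Report 80%.** Loading adds 25 − 5 = 20 percentage points of calcein-positive surface. The portion with overlying tdTomato cells increases by 20 − 4 = 16 points. The lineage-associated share of the response is therefore 16/20, or 80%.

Calculate the paired differences for each mouse and give the estimate with a 95% confidence interval, using the eight animals as the replicates. Report the background in the uninduced littermates alongside it.

Suitable wording would be: "Approximately 80% of the load-induced increase in periosteal mineralizing surface was associated with pre-existing Osterix-lineage cells or their descendants." The same 80% share holds in the control limb (4/5) and the loaded limb (20/25), so loading would have expanded the mineralizing surface fivefold while the labelled lineage kept its share.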